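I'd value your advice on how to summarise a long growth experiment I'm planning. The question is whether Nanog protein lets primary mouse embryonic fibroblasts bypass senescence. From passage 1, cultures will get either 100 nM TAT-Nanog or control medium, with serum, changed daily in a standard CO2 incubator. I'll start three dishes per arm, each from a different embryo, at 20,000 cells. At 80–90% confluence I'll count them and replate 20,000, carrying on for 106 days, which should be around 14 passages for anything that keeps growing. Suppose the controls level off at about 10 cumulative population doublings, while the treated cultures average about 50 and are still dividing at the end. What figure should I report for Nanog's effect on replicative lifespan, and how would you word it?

Your number comes from summing log₂(harvested/20,000) at each passage. Fifty doublings over 14 passages means roughly 240,000 cells per harvest, which is plausible in a small dish. Cells that die or fail to attach go uncounted, so these are net doublings, but that loss can't create sustained growth.

At replating you discard roughly 90% of the cells, so faster growers gradually take over. Mouse fibroblasts in atmospheric oxygen can immortalise spontaneously, often becoming aneuploid, and one such dish wouldn't surprise me. To explain your result, though, escape would have to occur early in all three treated cultures and in none of the controls. That is unlikely, particularly if the treated curves rise steadily without a stall and rebound. Chromosome counts and Nanog withdrawal would show whether the late cells remain diploid and dependent on treatment.

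Finally, counting stops while the treated cells are still dividing, so their lifespan hasn't been reached, and the fivefold ratio depends on your stopping date.

I would report at least about 40 additional doublings, showing each embryo's curve: “TAT-Nanog-treated cultures bypassed the growth arrest seen in controls, reaching a mean of about 50 cumulative population doublings by day 106 and continuing to divide, whereas controls plateaued at about 10.”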